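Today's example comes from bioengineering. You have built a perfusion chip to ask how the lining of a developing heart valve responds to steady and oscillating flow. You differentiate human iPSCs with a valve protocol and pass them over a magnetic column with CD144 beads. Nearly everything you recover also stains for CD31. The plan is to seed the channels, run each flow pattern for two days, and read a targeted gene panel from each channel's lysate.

Now, what did that magnet select? It selected endothelium of any kind. Valve protocols make vascular cells too, and those stick to your beads just as well. Each lysate gives you roughly (1 − f)E + fV, with E the endocardial level, V the vascular level and f the vascular share. Suppose a quarter of the cells are vascular and express a gene nine times as strongly. You will read three times the endocardial value, and an apparent valve response might belong to that minority.

So book the fluorescence sorter before you seed. The cells you want are LEPR-positive and CLDN5-negative. The leptin receptor is enriched in endocardium, valves included, while claudin-5 identifies vascular cells. Some of you will suggest NPR3, the classic endocardial marker. It labels chamber endocardium, but valve endothelium lacks it, so your valve cells would go to waste.

First, get antibodies that bind the outside of the cell, and try them without fixation. Include known vascular cells, because many claudin-5 antibodies recognise the inner tail and would make your culture look perfectly clean.

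Next, stain for viability, CD144, LEPR and CLDN5. Take live singlets, take the CD144 positives, and draw the other two boundaries from fluorescence-minus-one tubes. Put LEPR+ CLDN5− cells in one set of channels and CLDN5+ cells in another, noting the vascular share each time. If LEPR is dim, collect CD144+ CLDN5− cells and verify LEPR in their RNA.

Then check by qPCR. You want CDH5 in both fractions, LEPR higher in the first and CLDN5 much higher in the second. Genes you didn't sort on should agree, with TMEM108 following endocardium and PREX2 following vessels. If they don't, look for better surface markers in fetal single-cell data, keeping valve, chamber and vascular clusters apart.

Finally, run a pilot, because this sort has not been widely tested. Your cells are still fetal-like and may include chamber endocardium, so call them endocardial-enriched until you have compared them with primary valve cells.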